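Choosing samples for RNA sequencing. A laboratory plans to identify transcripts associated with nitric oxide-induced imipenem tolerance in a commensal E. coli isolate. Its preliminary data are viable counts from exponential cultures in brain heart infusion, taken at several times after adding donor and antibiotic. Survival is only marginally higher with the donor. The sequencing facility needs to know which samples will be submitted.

The customary choice is the time point with the largest survival difference. Here, that risks sequencing cells that respond to NO without becoming tolerant. Rich medium appears to preserve their proton motive force, and with it their susceptibility to imipenem.

Settle the medium before the sampling time. Apply the existing dose to exponential cultures raised in the infusion and in minimal salts with 0.4% glucose, keeping density and aeration alike. Include untreated and single-agent controls, and verify good antibiotic killing in both. Express protection as log10 of the ratio of surviving fractions, combination over antibiotic alone. CCCP at about 50 µM, adjusted to be nonlethal, supplies a positive control.

Also assay cells after 15 minutes of NO with 1 µM DiSC3(5), in buffer supplying amino acids or glucose as appropriate. Judge the fluorescence increase against each medium's untreated and depolarized references.

Submit treated and untreated samples from the condition showing clear protection and depolarization, most likely minimal glucose. Keep growth curves with them, since growth arrest has not been excluded as a cause and itself alters transcription.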